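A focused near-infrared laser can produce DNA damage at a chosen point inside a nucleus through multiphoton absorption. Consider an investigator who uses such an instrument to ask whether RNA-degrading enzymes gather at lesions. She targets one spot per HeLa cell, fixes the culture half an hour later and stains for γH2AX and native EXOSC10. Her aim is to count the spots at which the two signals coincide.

Such a count is likely to be too low, because EXOSC10 resides chiefly in nucleoli, whose brightness obscures modest accumulation elsewhere. The cells should first spend one hour in 40 nM actinomycin D. By preferentially inhibiting RNA polymerase I, this treatment moves the protein into the nucleoplasm before damage is made. Much higher concentrations defeat the purpose, since they also inhibit polymerase II and impair recruitment. The approach rests on qualitative observations of laser stripes, so its value for multiphoton spots should be checked against a dish irradiated without drug.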